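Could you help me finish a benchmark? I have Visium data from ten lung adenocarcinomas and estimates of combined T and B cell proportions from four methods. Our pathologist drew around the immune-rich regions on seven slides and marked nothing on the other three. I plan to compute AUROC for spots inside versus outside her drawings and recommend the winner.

Check the outside spots before ranking anything. Drawings can leave out whole dense infiltrates, and a method that detects them is then marked wrong. Include your three blank slides throughout.

1. Map expression-only estimates beside an image-based lymphocyte classifier's output. Unmarked areas that are high in both are suspect.
2. For each slide and method, take unmarked spots above the upper quartile plus 1.5 times the interquartile range. Pool them across methods.
3. Mix these with the same number of random other spots, plus annotated positives.
4. Ask another pathologist to score shuffled, spot-sized crops as 1, 2 or 3 for increasing infiltration, with groups and predictions hidden. Agree on the positive grade first.
5. Compare candidates with random spots by a one-sided rank-sum test. Candidates that score higher and look like annotated positives indicate omissions.

Then compute AUROC with the original labels, with reviewed spots corrected, and with disputed spots dropped. If the order changes, report the comparison as unresolved. Never relabel from predictions alone. If any method reads the H&E, confirm with a marker stain, because it may share the reviewer's mistakes.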